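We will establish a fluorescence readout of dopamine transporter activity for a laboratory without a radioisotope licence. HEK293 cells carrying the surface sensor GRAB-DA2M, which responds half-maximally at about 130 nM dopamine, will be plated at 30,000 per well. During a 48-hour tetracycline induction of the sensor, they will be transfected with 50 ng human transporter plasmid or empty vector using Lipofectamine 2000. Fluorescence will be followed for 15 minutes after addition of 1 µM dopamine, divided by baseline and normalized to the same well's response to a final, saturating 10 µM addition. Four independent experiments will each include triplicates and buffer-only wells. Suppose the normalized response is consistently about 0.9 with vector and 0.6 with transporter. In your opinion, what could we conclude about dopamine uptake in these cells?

The vector result is what the sensor's affinity predicts. With simple binding and a half-maximal response at 130 nM, 1 µM dopamine should give about 0.9 of the maximum. A value of 0.6 corresponds to roughly 200 nM, so the sensor on transporter-expressing cells behaves as though it sees about a fifth of the added concentration. That is reasonable, because uptake can deplete the unstirred layer next to a monolayer without emptying the whole well.

Could transporter expression simply reduce the amount of sensor at the surface? It might lower the raw signal, but each well is normalized to its own maximum. Halving the surface sensor would halve the rise at both 1 µM and 10 µM, leaving their ratio unchanged. To turn 0.9 into 0.6, the cells would need a lower fraction of their sensors occupied, and having fewer sensors does not cause that. The same reasoning covers differences in cell number and induction.

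The reference addition should also remain close to saturating, since the transporter has a Km of roughly a few micromolar and even a fivefold local reduction would leave about 2 µM. Any shortfall there would raise the normalized value and slightly understate the effect. Both groups receive the same transfection treatment, and the buffer wells account for drift and addition artefacts.

A consistent difference across four experiments would therefore support the conclusion that the transfected cells take up dopamine through the transporter, lowering its concentration at their surface. The assay provides a workable, non-radioactive readout of relative transporter activity. Report it as a fall in normalized response from 0.9 to 0.6, equivalent to a roughly fivefold fall in sensed dopamine, rather than as an absolute uptake rate.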